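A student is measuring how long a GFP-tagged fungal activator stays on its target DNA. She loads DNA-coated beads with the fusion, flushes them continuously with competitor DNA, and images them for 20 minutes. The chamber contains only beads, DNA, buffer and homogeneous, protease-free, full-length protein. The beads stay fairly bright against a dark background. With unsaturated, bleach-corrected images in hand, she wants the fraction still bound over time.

Start with what emits light. After subtracting the signal from beads without protein, intensity is I(t) = c[B(t) + G(t)], where B is bound fusion, G is any detached GFP remaining in the measured region, and c is brightness per molecule.

In living cells, G can matter greatly. Proteases may destroy a transcription factor while sparing its GFP, which in some fungi appears to linger in the nucleus. Brightness then overstates the factor, and a time-matched Western blot is needed to separate the two forms.

This chamber starts with full-length protein and contains no protease to generate G. Setting G to zero gives I(t) = cB(t), and the constant cancels in a ratio:

Fraction still bound = I(t)/I(0).

She should therefore use the fluorescence directly, with no blot series. She can normalize each bead to its first frame and average the curves. If they follow a single exponential, fitting exp(−kt) gives the dissociation rate k under these conditions and a mean residence time of 1/k. Beads that stay bright are still holding the activator.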